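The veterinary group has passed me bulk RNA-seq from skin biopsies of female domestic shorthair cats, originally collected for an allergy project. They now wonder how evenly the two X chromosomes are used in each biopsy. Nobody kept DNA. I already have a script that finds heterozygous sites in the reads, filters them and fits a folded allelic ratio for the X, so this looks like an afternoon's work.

My script alone cannot answer them. A library can be imbalanced on autosomes as well, even after reference-bias filtering, and still give a convincingly tight X ratio. So for each biopsy I will rerun everything, from variant calling to fitting, with unchanged settings on the two autosomes closest to the X in size. I expect 0.50–0.60, but must check that in cats. If either comes out at 0.60 or more, that biopsy is out. Only when both pass will I describe the X value as an approximate share of cells.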